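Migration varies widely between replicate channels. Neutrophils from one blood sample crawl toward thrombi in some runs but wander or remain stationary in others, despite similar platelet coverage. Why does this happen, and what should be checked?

The likeliest cause is that the replicates differ in blood flow, blood age or temperature. Similar coverage also doesn't mean similar platelet activation or ongoing growth, and neutrophils respond to the P-selectin and chemokines that activated platelets provide.

Check these in order:

- Rinsing or stopping flow slows neutrophils and removes their direction, probably because the attractant fades once thrombi stop growing. Keep whole blood flowing at about 100 s⁻¹ throughout filming.
- Blood changes as it waits. Plot migration against time since the draw. If later runs are worse, run channels together or within a fixed window, ideally under two hours.
- Temperature drifts between runs. Measure at the slide, prewarm blood to 37 °C and allow the same equilibration time.
- Flow varies with bubbles, leaks and obstructing thrombi, altering shear and gradients. Weigh the outflow, and image at a fixed distance from the inlet, away from the walls.
- Thrombi differ in height and activation. Stain for P-selectin after filming, and standardise collagen coating and growth time if it varies.
- Sparse fields give noisy results. Aim for at least 50 cells per channel, and compare cells starting at similar distances from a thrombus.

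Existing movies offer the quickest clue. See whether thrombi kept growing in the poor runs. If so, stationary cells suggest cold, ageing or overactivation, while wandering at normal speed suggests a weak directional signal.

Next, run two channels immediately and two an hour later. A difference between pairs implicates timing, whereas disagreement within pairs implicates coating or flow. If scatter persists, average three channels per condition and randomise their order.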